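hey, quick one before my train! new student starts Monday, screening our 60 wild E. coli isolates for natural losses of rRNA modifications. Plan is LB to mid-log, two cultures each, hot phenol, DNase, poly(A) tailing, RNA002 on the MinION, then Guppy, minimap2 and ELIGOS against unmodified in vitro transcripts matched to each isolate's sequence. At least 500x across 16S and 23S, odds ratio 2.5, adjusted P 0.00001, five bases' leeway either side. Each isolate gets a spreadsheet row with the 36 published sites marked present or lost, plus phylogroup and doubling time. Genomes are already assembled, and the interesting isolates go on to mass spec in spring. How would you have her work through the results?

Her spreadsheet will turn basecalling errors into statements about chemistry, so I would start with what else could create or hide those errors. Sequence differences between isolates are largely handled by the matched transcripts. Poly(A) tailing adds to the 3′ end and leaves internal modifications alone, while hot phenol may shorten reads but is unlikely to erase these marks. Growth stage and immature rRNA could weaken signals, although harvesting everything at mid-log limits that.

The larger problem is that ELIGOS only sees modifications that make Guppy miscall. Many pseudouridines do so strongly, whereas marks such as m5C, m5U and some m6A sites may barely register, although labs report mixed results on which sites go undetected. Reading to 500x will not lift a small effect over an odds ratio of 2.5. Some fully modified sites would therefore be marked lost in every isolate, and borderline ones would flicker between isolates, resembling natural variation. The unmodified transcripts show what absence looks like, but nothing shows that presence is detectable.

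The opposite error comes from crowding. The pore senses about five bases at once, and your leeway lets one signal count for several sites. In 16S, 966 and 967 are adjacent, as are 1518 and 1519, with 1516 nearby. In 23S, 745 to 747 and 2498 to 2504 are similarly packed. A real loss could be scored present because its neighbour remains, and that isolate would never reach mass spec.

I would make two changes. First, have her run K-12 MG1655 through the identical workflow and score only sites it reliably reveals, marking the others not assessable. Second, have her score overlapping windows as single clusters, recording signal strength relative to K-12 without calling individual members present. She can then shortlist clear drops seen in both cultures as candidate losses for spring, before comparing phylogroup or doubling time. I am confident that a 36-site present-or-lost table risks misleading you, though the usable number will only emerge from that reference run.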